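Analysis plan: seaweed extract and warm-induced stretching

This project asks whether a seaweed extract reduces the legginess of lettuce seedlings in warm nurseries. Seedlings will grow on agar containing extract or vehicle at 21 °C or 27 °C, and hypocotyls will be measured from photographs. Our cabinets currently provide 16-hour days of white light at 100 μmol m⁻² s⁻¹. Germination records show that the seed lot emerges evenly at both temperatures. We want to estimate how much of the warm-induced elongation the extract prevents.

Untreated seedlings must respond strongly before inhibition can be measured, and sowing straight into the current cabinets may not achieve that. In Columbia Arabidopsis without long nights, the light receptor CRY1 masks most of the response at this intensity when warming starts at germination. If lettuce behaves similarly, an effective extract could look useless. The Arabidopsis evidence is narrow, and its settings need checking in lettuce.

1. We will measure light at plate level and match it between cabinets.

2. We will pilot intensity, schedule and day length together on vehicle plates. One set will spend four long days at its assigned temperature from germination, at 10, 40 or 100 μmol m⁻² s⁻¹. A second will spend four long days at 21 °C and 100, after which half will move to 27 °C for four more. A third will spend seven eight-hour days at its assigned temperature at 150. Arabidopsis would be expected to respond strongly in the dimmest, pre-grown and short-day options.

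3. For each option, we will calculate percent increase as 100 × (L27 − L21)/L21, where L is the mean length of seedlings of the same age.

4. Columbia and cry1 plates will accompany the pilot as a check on our lamps. In long days, a weak Columbia response with a strong cry1 response indicates masking by light. A smaller percentage in cry1 is expected in dim light or after pre-growth and will not count as a failure.

5. Among options giving a large, repeatable lettuce response, we will fix the one closest to nursery practice. If none does, we will revise the conditions before testing the extract.

6. We will compare extract and vehicle with at least 30 seedlings per group in three biological replicates. Within each replicate, the extract's percent increase divided by the vehicle's will give the fraction of the response retained.

7. We will report that fraction, its spread and all absolute lengths, since taller cool seedlings alone would lower the percentage. Conclusions will apply only to the regime tested.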